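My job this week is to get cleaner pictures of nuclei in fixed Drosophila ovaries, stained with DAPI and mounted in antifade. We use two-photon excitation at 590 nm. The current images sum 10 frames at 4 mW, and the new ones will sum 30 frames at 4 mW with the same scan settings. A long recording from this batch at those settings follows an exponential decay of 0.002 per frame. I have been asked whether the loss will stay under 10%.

Decays like this arise because each scan destroys a small, nearly constant fraction of the remaining dye. The rate per frame, k, depends on the dye, its surroundings and the illumination.

Prediction becomes risky when someone changes the power and rescales k with an exponent borrowed from another dye. Assuming a cube, for instance, can greatly overstate how fast fixed DAPI fades at higher power. Here, though, both protocols use 4 mW. The power ratio is 1, so the exponent has no effect on the answer, and my k already comes from the right specimens and settings. I do not need a power series.

I can simply use the ordinary expression for the fraction lost after N frames, 1 − exp(−kN). Ten frames cost about 2%, and thirty cost 1 − exp(−0.06), or about 6%. That is within the limit. I will collect nearly three times the photons, improving the shot-noise-limited signal-to-noise ratio about 1.7-fold, and scanning will take three times as long. I will go ahead with 30 frames.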